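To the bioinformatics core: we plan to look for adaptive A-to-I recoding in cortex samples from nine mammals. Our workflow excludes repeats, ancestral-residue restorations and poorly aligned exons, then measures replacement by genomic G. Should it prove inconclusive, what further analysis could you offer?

We would revisit the exclusion that assigns function from descent. Knowing that something once sufficed cannot tell you whether it would beat the present arrangement. Restoration establishes only that G was tolerated, which beneficial editing also requires, so your workflow could discard real adaptation.

We would reinstate those sites and estimate the fewest substitutions expected if editability were useless. Assuming that sites edited below 5% prefer A, and stronger unwanted editing is eliminated at least as effectively, their recoding-to-synonymous ratio times the synonymous count above 10% gives the most strong recoding sites that can prefer A. Those get the background nonsynonymous rate. The balance must prefer G and get the synonymous rate. We would then simulate whether your observed count falls significantly short.

Conserved mammalian recoding sites are few, so this too may lack power. Since labs also obtain contradictory replacement results in cephalopods, please compare runs that change only the species included with runs that change only the ancestral editing call.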